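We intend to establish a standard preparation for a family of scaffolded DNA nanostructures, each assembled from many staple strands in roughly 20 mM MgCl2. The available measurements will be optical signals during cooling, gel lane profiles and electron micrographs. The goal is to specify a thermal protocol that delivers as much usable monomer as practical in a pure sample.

Restrict annealing to the temperatures at which each structure folds. We will identify these from large rises in 350 nm scattering during cooling from 67 °C, allowing 30 minutes per degree. Batches will be denatured for 15 minutes, stepped through that range at the same rate, and taken quickly to 4 °C. Gels will assess purity, and microscopy will confirm shape.

The conventional 2.5-day ramp gives little additional monomer and much more aggregate, although the evidence covers only a few designs. The reason remains unsettled. Completed structures might associate while they stay warm, or they might stick together during slow cooling below 40 °C. The choice of protocol does not depend on the answer, because the short program omits both periods.

To examine our own system, we will divide one mixture among the long ramp, the short program, and two extended short programs. One will add 2 hours per degree down to 40 °C, and the other 30 minutes per degree from 39 to 4 °C, with fast cooling elsewhere. All will finish together and be loaded equally. Extra multimers would implicate the added stretch without establishing a mechanism. We will standardize on the short program if it is cleanest and retains comparable monomer.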